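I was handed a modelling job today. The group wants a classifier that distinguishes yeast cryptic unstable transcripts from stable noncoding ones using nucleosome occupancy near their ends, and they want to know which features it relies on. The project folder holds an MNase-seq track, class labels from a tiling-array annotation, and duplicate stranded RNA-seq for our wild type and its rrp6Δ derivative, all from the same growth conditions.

These labels arose when probes brightened in an exosome mutant and someone drew a boundary around them. Noise or overlapping transcription could have earned a stable RNA the CUT label. Stable transcripts have 3′ nucleosome depletion, so training on the labels as supplied could make that feature look shared and hide a useful distinction.

My first task, then, is to retest every supposed CUT. I'll normalise to ten million mapped reads, average the duplicates, and take (rrp6Δ + 1)/(WT + 1) per base. A sustained ratio of roughly two or more confirms an entry. Well-covered entries without a rise are doubtful, and faint ones are undecided. I won't relabel either as stable, since other nucleases might degrade them.

Before fitting, I'll plot all, confirmed and unconfirmed entries over unscaled 500 bp windows at both ends, beside coding and stable noncoding transcripts. Anything concentrated in the unconfirmed group cannot count as a CUT feature.

Only confirmed entries become positives. I'll refit at 1.5-fold and 2.5-fold, and check independently mapped ends, in case the model is merely learning that CUT boundaries are fuzzy.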